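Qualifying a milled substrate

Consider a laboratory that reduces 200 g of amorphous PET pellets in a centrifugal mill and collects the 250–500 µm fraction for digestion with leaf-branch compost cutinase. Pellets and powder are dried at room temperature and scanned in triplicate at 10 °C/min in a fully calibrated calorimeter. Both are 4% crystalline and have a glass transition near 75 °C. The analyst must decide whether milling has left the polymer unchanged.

Compare how far the heat capacity rises at the glass transition during the first heating of each material. This rise, ΔCp, comes solely from mobile amorphous chains. Grinding can immobilize them without crystallizing them, producing rigid amorphous material that enzymes digest less readily. Agreement in crystallinity and transition temperature therefore leaves the question open.

Extrapolate the flanking baselines to the transition midpoint, avoiding relaxation and cold-crystallization peaks, and divide the gap in W/g by the heating rate in K/s. Dividing this ΔCp by 0.405 J/(g·K) gives the mobile fraction. Subtracting the mobile and crystalline fractions from one gives the rigid fraction.

Suppose the pellets gave 0.36 J/(g·K) and the powder 0.26. The mobile share would have fallen from 89% to 64%, and the rigid share risen from 7% to 32%. That powder should be remade from pellets pre-frozen in liquid nitrogen and kept cold.

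Starting tolerances are three percentage points for crystallinity and five for each amorphous fraction. They are unvalidated, and calorimetry can miss surface damage, so test them by hydrolyzing equally sized cooled and uncooled powders.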